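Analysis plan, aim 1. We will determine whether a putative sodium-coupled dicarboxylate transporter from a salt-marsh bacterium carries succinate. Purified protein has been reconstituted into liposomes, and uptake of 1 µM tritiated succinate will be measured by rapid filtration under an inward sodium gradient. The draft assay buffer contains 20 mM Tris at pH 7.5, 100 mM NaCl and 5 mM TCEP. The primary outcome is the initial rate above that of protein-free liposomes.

The draft buffer could give near-background uptake from active protein. TCEP has three carboxylates and, despite its bulk, can inhibit a dicarboxylate transporter. Here it outnumbers succinate 5,000-fold. We will therefore use 5 mM β-mercaptoethanol or at most 0.5 mM TCEP, and treat any millimolar additive sharing succinate's binding groups as an inhibitor until tested. These limits rest on one transporter, so we will titrate our reductant against additive-free and protein-free controls at matched pH, sodium and potassium. No negative result obtained in the draft buffer will count as evidence against transport.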